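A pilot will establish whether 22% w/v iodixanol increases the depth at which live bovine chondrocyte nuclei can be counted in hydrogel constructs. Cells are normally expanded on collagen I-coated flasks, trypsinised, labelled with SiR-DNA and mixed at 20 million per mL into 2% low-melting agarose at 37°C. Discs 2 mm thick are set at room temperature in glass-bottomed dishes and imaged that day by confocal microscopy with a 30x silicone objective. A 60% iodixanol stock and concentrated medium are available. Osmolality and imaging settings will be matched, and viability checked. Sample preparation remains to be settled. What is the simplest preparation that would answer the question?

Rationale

Iodixanol can either be soaked into finished discs or included at casting. A molecule of about 1.5 kDa should diffuse through dilute agarose at roughly 200 square micrometres per second. With the lower face against glass, it must cross the full 2 mm to reach the imaged region, so near-complete equilibration would take six hours or more. A short soak would risk a false negative, whereas casting gives a known concentration immediately.

Casting does raise the question of flotation, because 22% iodixanol has a density near 1.12 g/mL against roughly 1.06 for the cells. Cells rising from the glass would clear the light path and mimic improved penetration. However, a 12 micrometre cell in molten agarose some tens of times more viscous than water moves only about 10 micrometres per minute. A thin disc at room temperature sets within a few minutes, so displacement should amount to a few cell diameters, small against imaging depths of hundreds of micrometres. Settling in the control is similarly slight, and neither warrants a special setting procedure.

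The mixture must also fit the available volume. Iodixanol stock takes about 37%, and 5% agarose takes 40%, leaving 23% for concentrated medium and cells, which themselves occupy only about 2%. The resulting refractive index, around 1.37, lies close to that of cytoplasm and nearer to silicone oil than ordinary medium does, so an optical benefit is plausible. Maintaining it matters more, since a plain overlay several times the disc's volume would draw out most of the iodixanol over the day.

The preparation will therefore be to mix labelled cells directly into agarose at 37°C, at final concentrations of 2% agarose and 22% iodixanol, and set the discs as usual alongside iodixanol-free controls from the same suspension. Each disc will be covered with medium matching its own iodixanol content. Confidence is high that this provides a fair same-day test.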